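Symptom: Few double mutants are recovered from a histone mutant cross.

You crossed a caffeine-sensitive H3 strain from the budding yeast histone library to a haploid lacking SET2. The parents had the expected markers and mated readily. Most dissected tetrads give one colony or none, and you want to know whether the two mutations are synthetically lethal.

Possible cause: The library parent may have become diploid. Such a strain keeps its markers and mates, but the resulting triploid distributes its chromosomes unevenly at meiosis and most spores die. Dissecting more tetrads only repeats the problem. True synthetic lethality between two unlinked mutations removes about a quarter of the spores, all of them double mutants.

What to do:

1. Establish ploidy first. Run the library parent on a flow cytometer next to a known haploid and a known diploid. Alternatively, cross it to wild type and dissect alongside a control cross. Extensive death unrelated to genotype points to a ploidy problem and calls for a new strain.

2. If you want a quick look at the caffeine phenotype, put the mutant plasmid into a haploid lacking both H3-H4 loci and evict the wild-type plasmid. Normal growth settles nothing, as additional plasmid copies may mask a defect.

3. Remake the mutant by integration, even if the stock proves haploid, because it could still carry a secondary mutation. Start with a haploid in which one H3-H4 locus is intact and the other is replaced by a marker different from the cassette's. Transform in the cassette, select for it, and keep colonies that have lost the old marker. Confirm them by PCR across the flanks and by sequencing. Then bring in the second locus deletion and the SET2 deletion by crossing.

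4. Take a wild-type cassette through the same steps. Verify ploidy, freeze the isolates straight away, and plate several independent ones with and without caffeine. The new mutant may be healthier or sicker than the original.

5. Credit the substitution only with phenotypes that reappear and segregate with it. For synthetic lethality, the single mutants should survive while the double mutants are specifically missing.

If old and new strains disagree, that alone does not show that ploidy was responsible. Skip reconstruction if your strain has already passed these tests.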